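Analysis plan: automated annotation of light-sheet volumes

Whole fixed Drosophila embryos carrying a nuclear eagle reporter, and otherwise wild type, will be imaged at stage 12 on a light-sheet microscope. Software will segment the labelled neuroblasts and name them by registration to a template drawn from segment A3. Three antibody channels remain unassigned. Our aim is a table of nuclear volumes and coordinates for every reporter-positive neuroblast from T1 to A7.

The thorax needs its own template. A3 supplies four Eagle-positive identities per side, including the NB6-4 glioblast, whereas T1 to T3 have five. Registration would give the name NB3-3 to the extra cell, tentatively NB3-4, because it lies at the expected coordinates. The real NB3-3, just lateral to it, could be discarded or merged.

The free channels will carry Msh, Engrailed and Deadpan, and naming will follow expression. Among nuclei positive for both the reporter and Deadpan, the software will first separate Engrailed-positive NB6-4 and NB7-3. It will call the remaining Msh-negative nucleus NB3-3. An Msh-positive nucleus immediately medial to that becomes NB3-4, and one anterolateral to it becomes NB2-4. Marker values will stay in the output table.

We will impose no cap on counts. A complete thorax should yield thirty cells, and any thoracic hemisegment returning four will be inspected for fused or missed objects. Abdominal NB3-4 calls will also trigger review. Since it is not established how reliably all five can be seen, manually annotated volumes will set our benchmark.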